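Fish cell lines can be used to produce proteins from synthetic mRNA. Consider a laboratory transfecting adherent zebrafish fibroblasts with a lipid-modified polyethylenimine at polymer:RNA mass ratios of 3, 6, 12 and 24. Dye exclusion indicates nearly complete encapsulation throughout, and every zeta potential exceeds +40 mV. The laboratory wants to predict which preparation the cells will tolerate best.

Measure particle diameter before ranking the preparations, especially at ratios 3 and 6, after the usual complexation time. Dispersal can require more polymer than binding, so even highly charged complexes may form micron-sized aggregates. These probably settle onto the monolayer, and the lowest ratio can therefore give both the strongest expression and the poorest survival. Remake any aggregated preparation near pH 5.4 with identical polymer and RNA amounts, alongside buffer-only and polymer-only controls. Smaller particles with better survival implicate aggregation. Evidence for this behavior is narrow, so establish the thresholds in your own cells.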